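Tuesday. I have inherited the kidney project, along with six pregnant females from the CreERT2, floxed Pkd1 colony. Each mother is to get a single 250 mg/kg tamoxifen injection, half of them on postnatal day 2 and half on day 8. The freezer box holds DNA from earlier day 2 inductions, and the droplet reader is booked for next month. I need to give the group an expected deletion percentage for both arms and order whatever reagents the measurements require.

Measured kidney deletion after dosing through milk can drop with age much faster than pups grow. So my old samples cannot predict day 8, and weight scaling could put me tenfold too high. I'll measure Pkd1 itself in both arms and prepare for about 1% in the later one, a loosely established figure that needs checking here. Counting copies inside versus outside the floxed region could also read low if excised circles linger. I'll order a recombined-junction assay, calibrate it on known mixtures, and run both ages, merging wells to reach 100 positives.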